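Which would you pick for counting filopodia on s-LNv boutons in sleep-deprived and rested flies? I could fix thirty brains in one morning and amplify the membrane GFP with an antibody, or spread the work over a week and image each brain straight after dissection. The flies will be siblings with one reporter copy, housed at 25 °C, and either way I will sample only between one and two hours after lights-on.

People will warn you that these terminals change through the day, but your one-hour window covers that on either schedule.

What separates the options is that one asks very thin pieces of membrane to come through a preservation step. Such pieces can disappear while the thicker parts of a cell remain, probably because they are harder to stabilise. Boosting the signal afterwards merely brightens the survivors.

Your thirty stained brains could therefore have handsome arbors and misleadingly smooth boutons. Counts would be too low, and if sleep loss adds protrusions, you could miss the effect altogether.

Take the week. Living s-LNv boutons carry numerous filopodia, and fixation loses them, so they need to be counted by native fluorescence in unfixed tissue. Dissect in saline, sparing the dorsal surface, and stick the brain to poly-lysine-coated glass with spacers under any coverslip. Use no detergent or mounting medium. Try to finish imaging within about 15 minutes, note the delay, and check later that counts do not track it.

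Alternate deprived and rested flies each morning. Membrane reporters and temperature may both affect remodelling, so keep your single reporter copy and make sure that the deprivation apparatus does not warm its flies.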